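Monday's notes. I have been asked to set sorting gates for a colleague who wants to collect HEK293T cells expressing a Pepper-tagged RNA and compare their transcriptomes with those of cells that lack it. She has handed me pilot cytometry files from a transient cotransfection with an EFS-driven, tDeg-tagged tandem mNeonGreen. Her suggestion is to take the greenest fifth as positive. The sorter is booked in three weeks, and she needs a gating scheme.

I need green to mean Pepper before I can draw that gate. EFS can apparently drive synthesis past what degradation can handle, leaving only about a twofold difference. Her greenest cells might simply have taken up the most reporter plasmid, and the sequencing would then partly compare transfection loads.

First I will look for a sample without Pepper, and run one if it is missing. If it glows, shifting the gate will not recover the lost contrast. I will ask for UbC and miniCMV versions and test each with and without comparable aptamer at the planned sorting time. Activation is the mean with aptamer divided by the mean without, and I will record whether I subtract autofluorescence, since that boosts the number.

I want the highest ratio with a nearly dark control and enough signal to sort. My bet is UbC, perhaps tenfold with circular Pepper, as miniCMV gives up signal. The evidence is slim and her RNA may behave differently, so I will test with her construct. Only then will I set the gate above the chosen reporter's Pepper-free control.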